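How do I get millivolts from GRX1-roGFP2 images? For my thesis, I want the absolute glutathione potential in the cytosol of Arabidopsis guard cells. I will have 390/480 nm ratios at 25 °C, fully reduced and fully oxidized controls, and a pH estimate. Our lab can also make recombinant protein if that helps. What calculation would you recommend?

Best answer: Your ratios tell you only how oxidized the sensor is, so any error in its assumed midpoint passes straight into your millivolts. The usual −280 mV is for free roGFP2, and purified GRX1-roGFP2 titrates roughly 10 mV below that. Borrowing it may leave you about 10 mV too oxidizing.

Make your exact fusion and the free protein. Equilibrate them side by side for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0, taking −323 mV as DTT's standard potential.

With each protein's own endpoints, compute OxD = (R − Rred)/[k(Rox − R) + (R − Rred)], where R is the ratio and k is oxidized/reduced intensity at 480 nm. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] to get the midpoint E°′. For guard cells, use those equations with cellular endpoints, then subtract 59.16(pH − 7) mV.

This hasn't been shown to be more accurate in cells, and the shift might come from the titration itself. Once your midpoint holds steady across starting states, incubation times and buffer strengths, use it and quote it with the pH.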